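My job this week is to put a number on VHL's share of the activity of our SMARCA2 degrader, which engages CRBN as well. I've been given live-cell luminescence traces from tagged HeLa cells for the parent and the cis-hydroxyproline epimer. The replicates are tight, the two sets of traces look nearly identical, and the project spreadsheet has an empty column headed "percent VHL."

It is tempting to enter zero. But these are different molecules, and equal amounts in the medium needn't mean equal amounts in the cytoplasm. A better-accumulating epimer could keep pace using CRBN alone while the parent owes plenty to VHL. The column stays empty for now.

The number has to come from the parent in wild-type cells and matched knockouts of each ligase. I'll fit the traces with F(t) = 1 − Dmax × (1 − exp(−λt)) and find where λ plateaus with dose, leaving out any hook. Provided the knockout plateaus add up to the wild-type one, the fraction of that rate lost on deleting VHL is my estimate. I'll record the potency shift too, and repeat in another clone.

To understand the lookalike traces, I'll measure CRBN engagement with and without lysis, early and late in the run. If the compounds tie in lysate but the epimer has the lower live/lysed IC50 ratio, extra exposure is the likely explanation. Prior evidence for that is slim, so it stays a hypothesis until I've checked.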